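**Clodronate liposomes can shrink the whole splenic B cell pool, even with an eight-day wait before immunization**

When testing whether transferred B cells need macrophages, it is natural to give clodronate liposomes, wait for dendritic cells to recover, immunize, and compare responding cells per spleen. But the total B cell pool can shrink too.

In CD4-depleted mice given intravenous clodronate eight days before 5 × 10⁴ irradiated *Plasmodium berghei* sporozoites expressing *P. falciparum* circumsporozoite protein (CSP), total splenic lymphocytes and B cells are profoundly lower than in vehicle controls four days after immunization. Serum IgM and IgG against the CSP repeat are also much lower. After normalization to B cell number, plasmablasts from CSP-specific Igh(g2A10) donor cells, transferred before clodronate, remain reduced, while germinal centre and memory cells are not detectably affected.

Why the pool is smaller is unknown. If donor cell numbers fall with it regardless of priming, absolute counts exaggerate the priming defect. That isn't established, and if the smaller pool instead reflects failed recruitment after immunization, normalizing could hide real defects.

Don't assume that the pool either shrinks or is spared with intact CD4 T cells, other immunogens, other regimens or later readouts.

1. Results differ between labs, so check your own mice by bead-counting total splenic lymphocytes and B cells, ideally against empty-liposome controls. If totals are lower, add 3–4 unimmunized recipients per treatment on the same schedule, with enough donor cells to count reliably. Similar donor frequencies among B cells in these two groups support normalization.

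2. Report total lymphocytes and B cells separately from the donor response, so the overall loss stays visible.

3. Normalize each donor subset to total B cells in the same spleen, as 100 × subset count ÷ total B cell count. This is a workable way to see which subsets fall further than the pool.

4. Express each subset as a percentage of all donor cells too. Uniform loss leaves this composition unchanged, whereas a selective defect shifts it.

A remaining plasmablast deficit may mean that B cells need macrophages to adopt that fate, but other effects of clodronate aren't excluded. Day four without CD4 help also says little about mature germinal centre or memory responses.

Absolute counts remain right when totals are similar, when unimmunized donor counts are unaffected, or when total output is your question. When clodronate leaves a smaller pool, don't conclude from lower counts alone that priming failed in every subset.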